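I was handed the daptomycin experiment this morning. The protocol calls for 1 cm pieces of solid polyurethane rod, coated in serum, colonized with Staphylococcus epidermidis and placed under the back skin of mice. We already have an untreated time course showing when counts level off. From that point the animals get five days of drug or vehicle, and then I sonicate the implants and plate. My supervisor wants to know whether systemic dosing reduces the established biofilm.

My first question is whether the bacteria will sit anywhere the drug has trouble reaching. That happens with catheter tubing under the skin. Nothing flows through it, host tissue and immune cells plug the bore, and the sheltered population can make a useful antibiotic look inactive. With tubing, I would slit each piece along its length before inoculation and lay the open side down on the tissue.

These rods are solid, though. There is no bore to plug, and all the biofilm grows on an outer surface that already meets the host. Cutting would only alter the area and add rough faces. I will implant them whole, as written.

I need matched lengths, a few spare rods plated to check adhesion, and a group collected when dosing begins so that I can tell killing from arrested growth. I will average log10 CFU within each mouse, then subtract the daptomycin group mean from the vehicle group mean. If the difference is small, I will check dose and exposure, but a blocked channel cannot be the explanation.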